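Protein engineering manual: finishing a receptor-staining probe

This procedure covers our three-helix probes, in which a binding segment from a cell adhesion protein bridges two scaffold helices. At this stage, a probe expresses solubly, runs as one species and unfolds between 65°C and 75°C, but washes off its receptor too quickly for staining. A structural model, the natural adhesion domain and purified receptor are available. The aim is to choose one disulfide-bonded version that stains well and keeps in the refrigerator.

1. Establish what the graft could achieve. In the natural domain, mutate the receptor contacts missing from the probe, and measure the KD. A probe already near this value probably has little to gain.
2. List candidate pairs throughout the model. Accept positions on different helices whose Cβ atoms lie about 3.5–4.5 Å apart and allow χ3 near ±90°. Keep receptor contacts and residues that shape the segment, since replacing them could cancel any benefit.
3. Build variants in three separate regions. This is the most consequential step. Join the far ends of the two segment-bearing helices, using only scaffold positions. In a second variant, bridge near the graft junctions. In a third, anchor the segment to the remaining helix. Staying close to the segment may seem efficient, but the remote bond can raise affinity by over an order of magnitude and be the best of the set.
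4. Keep the remote variant even when the parent is very stable. In a simple model, apparent KD = intrinsic KD / f, where f is the fraction shaped correctly for binding. CD and size exclusion can look excellent while f is small. Because helices are rigid, a tether at one end could reposition what they hold at the other.
5. Isolate oxidized monomer and check it on a nonreducing gel. Covalent dimers can appear tighter through avidity.
6. Measure every variant in the same session as the parent, including any intended only for storage. Begin with 5 nM to 50 µM, then give each protein a twofold series centered on its estimated KD. Lengthen dissociation as needed, because settings suited to the parent can obscure a much tighter binder.
7. Advance the probe with the best affinity and off-rate, and compare it with step 1. A large gain is credible, whereas a high melting temperature alone proves nothing about geometry. Solve the complex structure if possible.

The supporting evidence is slight and the mechanism unconfirmed. Step 6 shows whether a remote site helps your particular probe.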